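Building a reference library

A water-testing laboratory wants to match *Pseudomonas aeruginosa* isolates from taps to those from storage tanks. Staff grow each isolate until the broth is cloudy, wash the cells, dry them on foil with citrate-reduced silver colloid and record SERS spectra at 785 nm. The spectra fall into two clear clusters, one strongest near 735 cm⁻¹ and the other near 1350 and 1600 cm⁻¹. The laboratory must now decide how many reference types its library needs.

Establish what separates the clusters before calling them types. Drying apparently releases cell contents, so pyocyanin can dominate even washed samples. One strain may therefore enter both clusters, showing pigment in late exponential phase but little earlier or later, even when its broth is blue-green. Harvest each isolate at roughly 3, 6 and 24 hours on three days, match cell densities, and compare whole spectra with pyocyanin and nucleobase standards. Evidence for this timing is limited, and isolates differ. Build the library at a growth stage that gives reproducible patterns.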